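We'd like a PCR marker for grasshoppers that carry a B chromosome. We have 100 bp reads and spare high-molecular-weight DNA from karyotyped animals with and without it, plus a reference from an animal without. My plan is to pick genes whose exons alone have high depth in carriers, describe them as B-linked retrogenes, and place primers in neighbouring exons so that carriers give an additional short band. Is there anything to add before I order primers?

First confirm that those exons really are joined. Copies that retain introns can show exon-only excess in short reads, and if yours are of that kind, the predicted short band may never appear.

Use the spare DNA to get long reads from the same carriers and noncarriers. Map them with NGM-LR or BLASR, divide depth by each animal's genome-wide mean, and compare the groups across the introns. Then do a separate, splice-aware mapping with GMAP, because those genomic aligners at standard settings can miss the very retrocopies you want. GMAP will probably leave most ordinary genomic reads unmapped, so examine the two mappings together.

Where carriers have excess over both introns and exons, describe intron-containing copies. Where the excess is limited to exons that join directly, describe retrocopies. If you find intron excess and direct joins, you have a mixture, and its retrocopies can still serve as targets. Record unclear genes simply as having amplified exons, and order primers around joins that are present in carriers and absent from noncarriers.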